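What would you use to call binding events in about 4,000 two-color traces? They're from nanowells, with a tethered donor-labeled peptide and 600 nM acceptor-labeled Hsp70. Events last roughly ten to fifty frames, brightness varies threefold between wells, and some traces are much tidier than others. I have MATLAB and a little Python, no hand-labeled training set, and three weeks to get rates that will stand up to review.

First check whether the acceptor wanders while the donor stays flat in your untidy traces. At 600 nM, Hsp70 may stick to the wells, raising apparent FRET and fooling both thresholds and hidden Markov models. If so, require a donor drop by scoring each frame as A × (D − D0)², where A and D are acceptor and donor intensities and D0 is that trace's median unbound donor level. Set one threshold per trace, starting near a quarter of its bound score and above baseline noise. This can miss low-FRET binding, so validate it as below.

If baselines are flat, I'd fit FRET efficiency with a two-state hidden Markov model in ebFRET, which runs in MATLAB and needs no training labels. It learns shared priors while letting each trace have its own levels and noise.

Spend the first week on preprocessing. Correct for leakage and each well's background, including directly excited Hsp70. Keep wells with a single donor bleaching step, truncate before it, exclude donor blinks, and fix a signal-to-noise cutoff before looking at rates. Analyze a few hundred traces, inspect fifty at random plus the waviest, and check whether a third state captures anything reproducible. Real binding should lower the donor as the acceptor rises.

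In week two, run everything and fit the dwell times by maximum likelihood, allowing for your detection limit and treating dwells cut short by donor bleaching or the movie's end as censored. Bound dwells give the off rate, and the rate from unbound dwells divided by 600 nM gives the on rate, after correction for labeling fraction. Check survival curves for a second exponential, since Hsp70 kinetics depend on nucleotide state. Bootstrap whole wells for confidence intervals and report the spread between independent experiments.

Save week three for what reviewers will ask. Simulate traces with known rates and your range of brightness, noise and acceptor drift, then show that the pipeline recovers them. Measure false positives with a nonbinding peptide plus 600 nM labeled Hsp70, since a no-Hsp70 control can't reveal sticking, and show that the rates survive a changed quality cutoff. Book microscope time now for a second laser power, because acceptor bleaching looks like dissociation, and ideally two more concentrations.

If ebFRET is slow or awkward on your MATLAB version, tMAVEN offers similar models with a graphical interface. Your events are also long enough for a simple fallback and cross-check on flat traces: start an event three noise standard deviations above each trace's baseline, end it below one and a half, and require three frames.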